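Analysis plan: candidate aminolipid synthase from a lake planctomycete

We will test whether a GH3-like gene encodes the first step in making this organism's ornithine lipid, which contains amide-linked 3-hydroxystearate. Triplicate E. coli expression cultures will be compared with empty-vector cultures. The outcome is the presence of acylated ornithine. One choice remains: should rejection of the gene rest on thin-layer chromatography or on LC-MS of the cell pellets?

Neither readout will justify rejection, since both examine only what cells made. On limited evidence, the related Singulisphaera enzyme OlsH can appear inactive in E. coli, though supplemented lysate is clearly active. Our candidate carries that risk.

We will therefore also incubate expression and control lysates with [¹⁴C]ornithine, ATP, Mg²⁺ and fatty acid, detecting product by thin-layer chromatography. Palmitate and 3-hydroxystearate will be tested separately, because the expected hydroxy acid can give much less signal. Candidate-dependent product with either will retain the gene. Two blanks will prompt checks of solubility, other substrates and a known active enzyme before rejection.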